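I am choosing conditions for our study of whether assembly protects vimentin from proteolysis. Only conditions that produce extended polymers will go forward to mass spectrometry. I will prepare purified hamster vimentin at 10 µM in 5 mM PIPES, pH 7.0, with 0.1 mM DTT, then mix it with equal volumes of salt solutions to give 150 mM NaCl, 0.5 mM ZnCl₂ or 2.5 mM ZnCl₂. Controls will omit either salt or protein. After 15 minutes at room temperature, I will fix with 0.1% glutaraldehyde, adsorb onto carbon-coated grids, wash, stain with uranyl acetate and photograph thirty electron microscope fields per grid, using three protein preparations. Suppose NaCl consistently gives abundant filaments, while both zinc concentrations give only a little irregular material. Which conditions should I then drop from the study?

The puzzling part of that result would be how little material the zinc grids hold. After mixing, every sample contains 5 µM vimentin, roughly 0.27 mg/mL, and the NaCl grids show that this is enough to give abundant filaments. They also show that your protein can assemble and that the fixation and staining work for ordinary filaments. Three preparations and thirty fields make an unlucky sample improbable, and the protein-free controls can tell you whether the irregular material is simply a zinc deposit.

So where is the rest of the vimentin? It might remain as small oligomers that are hard to resolve, in which case the grids should resemble your salt-free control and dropping zinc would be right. But vimentin is negatively charged, and divalent cations can bridge its filaments into bundles and networks. Large structures of that kind may settle in the tube, attach poorly to carbon or come away during washing, and glutaraldehyde would lock them together beforehand.

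In that case, the more completely zinc gathered the protein into long bundles, the emptier your grids would look. You would photograph only the scraps, reproducibly, and reject a condition that meets your criterion. More fields would not help, and agreement between the two concentrations is little comfort, since both supply at least a hundredfold excess of zinc over protein. Zinc could equally produce large amorphous clumps, which you would want to reject. Pelleting alone would not distinguish those from bundles, so you need to see their shape.

I can't say which outcome is likeliest, but I am confident these grids cannot decide it. I would drop nothing yet. Keep NaCl, and repeat the 15-minute incubations in glass-bottomed chambers, examining them unfixed and unwashed by phase contrast or DIC, including the chamber floor and your controls. Spin a parallel sample and run the pellet and supernatant on a gel to establish where most of the protein is. Drop a zinc condition only if its vimentin proves mainly soluble or amorphous.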